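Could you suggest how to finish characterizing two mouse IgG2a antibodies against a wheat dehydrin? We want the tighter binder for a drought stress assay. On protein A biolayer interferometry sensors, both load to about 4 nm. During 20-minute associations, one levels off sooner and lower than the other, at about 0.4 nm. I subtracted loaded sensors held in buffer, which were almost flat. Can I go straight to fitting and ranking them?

Hold the ranking until you know that both antibodies stay on the sensor. The earlier, lower plateau could be real, but antigen accelerates the release of some antibodies from protein A. Your flat references show only that unoccupied antibody stays put. Losing 5% of your load would remove 0.2 nm, half the response you see, and would probably make binding look faster.

1. For each antibody, prepare three equally loaded sensors for your highest dehydrin concentration, an irrelevant protein, and buffer. Add an irrelevant antibody in dehydrin.
2. Keep collecting long after the curves flatten, allowing up to two hours.
3. View the data before subtraction. A downturn that outpaces the buffer trace, only for the specific pairing, points to induced release. It need not cross that trace.
4. If either antibody shows this, attach both covalently to amine-reactive sensors and rank them there. Otherwise, confirm that covalent shapes and constants match before using your existing runs.

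Test both despite their shared isotype. Nobody has established how common this behavior is or what causes it.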